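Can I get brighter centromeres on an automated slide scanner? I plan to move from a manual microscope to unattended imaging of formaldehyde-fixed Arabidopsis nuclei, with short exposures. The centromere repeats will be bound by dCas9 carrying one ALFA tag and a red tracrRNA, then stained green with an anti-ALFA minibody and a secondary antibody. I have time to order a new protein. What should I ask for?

Ask for six ALFA tags at each terminus, with GGGGS linkers. With your antibodies, green signal relative to tracrRNA grows almost proportionally between three and twelve tags, so this roughly doubles what three per end gives. Tripling your single tag brings no measurable gain, and neither does adding linkers to six N-terminal tags. Twelve per end looks worse, though only by eye and for unsettled reasons. Scan equimolar three-per-end and six-per-end proteins at identical exposures, alongside a no-guide control. If green roughly doubles while red and background hold steady, use six per end.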